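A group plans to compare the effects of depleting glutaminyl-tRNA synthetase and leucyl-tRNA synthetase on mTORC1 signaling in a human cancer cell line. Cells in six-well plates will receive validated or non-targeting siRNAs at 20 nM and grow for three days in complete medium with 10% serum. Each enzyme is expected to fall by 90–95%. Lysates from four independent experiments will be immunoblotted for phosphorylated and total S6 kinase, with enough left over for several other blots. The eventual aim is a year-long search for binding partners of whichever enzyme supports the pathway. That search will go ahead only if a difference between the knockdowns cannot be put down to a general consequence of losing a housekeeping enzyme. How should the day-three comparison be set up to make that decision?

Your comparison depends on what else moves S6 kinase phosphorylation when a synthetase is lost. Uncharged tRNA activates GCN2 and ATF4, which can inhibit mTORC1 through Sestrin2 and REDD1. Slower translation, however, spares amino acids and depletes short-lived REDD1, which can activate mTORC1. A stronger housekeeping defect could therefore raise or lower the signal.

Would matched 90–95% depletion cancel these effects? Not necessarily, because the enzymes may have different spare capacity. The remaining 5–10% might sustain charging for one but not the other, producing a reproducible difference without any dedicated signaling role. Neither the non-targeting control nor four replicates would expose that.

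Other explanations are less pressing. Validated siRNAs reduce concern about reagent artifacts, total S6 kinase accounts for changes in its abundance, and complete medium with serum should provide enough basal activity to see a fall. A third synthetase would bring its own unknown reserve, so it is more informative to measure the consequences of these two knockdowns.

Keep your design, with two additions. First, blot the spare lysate for phospho-GCN2, phospho-eIF2α and ATF4, including briefly halofuginone-treated cells as a positive control. Second, measure protein synthesis with a short puromycin pulse in parallel wells on day three.

Proceed if one knockdown reproducibly lowers phosphorylated relative to total S6 kinase while causing no more stress or translational inhibition than the other. The fall must also hold against the non-targeting control, since a rise in the other knockdown could create the difference. If the lower signal accompanies greater stress or slower translation, hold the search, because a housekeeping explanation remains open.

I expect leucyl-tRNA synthetase to be the likelier candidate, though with low confidence in complete medium. I am much surer that S6 kinase blots alone cannot justify the year.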